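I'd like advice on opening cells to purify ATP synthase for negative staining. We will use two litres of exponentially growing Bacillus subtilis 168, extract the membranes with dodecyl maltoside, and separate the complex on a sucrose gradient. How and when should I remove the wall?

With an enzyme acting on whole cells, I first ask whether anything covers its substrate, since shielded material can survive and contaminate later steps. In Gram-negative preparations, wall fragments probably persist this way and tether OmpA-like proteins, which swamp large complexes. There, it helps to lyse with detergent, digest the high-speed pellet with lysozyme and EDTA at 37 °C, and pellet again.

That problem needs a sheltered wall. Your organism is Gram-positive, with no outer membrane, and its vegetative wall is readily digested from outside.

Use ordinary protoplasting. Suspend washed cells in buffer with 0.5 M sucrose and 20 mM MgCl₂, add about 1 mg/mL lysozyme, and incubate at 37 °C for 30 to 60 minutes. Collect the protoplasts, burst them in dilute buffer with nuclease, and extract the pelleted membranes. No second digestion is needed.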